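# Reducing leak in cumate-inducible bacterial circuits

On pBBR1 plasmids in Escherichia coli and Burkholderia cenocepacia, the engineered promoter P_CymRC with its evolved repressor, CymR^AM, leaks more without inducer than the canonical cumate circuit. It also responds strongly at low doses, narrowing the titration range. The repressor's substitutions, S110G and A171V, cause both effects. In the canonical repressor, each raises leak alone, A171V most, although S110G partly offsets A171V. How they weaken repression is unknown.

For low background and graded induction, start from the evolved cassette, available in pKCyR5. Keep P_CymRC and the codon-optimized repressor gene, but restore both serine 110 and alanine 171. This revertant, CymR^GV, leaks less than either the evolved or the canonical circuit and regains the wider dose response. Why it is tighter than the canonical circuit, which encodes the same repressor protein, is not established.

Dissolve cumate in ethanol and give controls an equal volume of ethanol. Titrate from 2.5 to 200 µM in E. coli, or to 400 µM in B. cenocepacia, where 100 µM is a workable single dose. After 24 hours in LB (0.5% NaCl) at 37°C, calculate reporter expression as (fluorescence − blank fluorescence)/(OD600 − blank OD600).

Even the revertant is not fully off, and a blank western blot can hide functional leak. In B. cenocepacia, an uninduced plasmid carrying the enzyme PglL gives low-level glycosylation that mass spectrometry detects, although the enzyme itself is undetectable and a blot of its target glycoprotein is blank. When expressing an enzyme, judge the off state by sensitively measuring its product in a strain lacking the native gene, against an enzyme-free control.

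Uninduced cells are not automatically a neutral control either. Even the empty revertant circuit modestly shifts the B. cenocepacia proteome, and cumate reverses the shift. For physiological work, include an empty circuit and a circuit-free backbone, each with and without cumate.

The ranking is not established on other backbones, at single copy or in other genera. The revertant remains inducible when integrated into the B. cenocepacia chromosome, but integration has not been shown to reduce leak. The evolved repressor remains a reasonable choice when low-dose sensitivity matters more than background.

In your host and backbone, compare evolved and revertant GFP circuits in triplicate across ethanol alone and a cumate series, blotting if fluorescence is near background. If the revertant is tighter and induces enough, use it. Otherwise, choose by dose range. If both leak excessively, try single-copy integration or another system. If you cannot compare them, use the revertant.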